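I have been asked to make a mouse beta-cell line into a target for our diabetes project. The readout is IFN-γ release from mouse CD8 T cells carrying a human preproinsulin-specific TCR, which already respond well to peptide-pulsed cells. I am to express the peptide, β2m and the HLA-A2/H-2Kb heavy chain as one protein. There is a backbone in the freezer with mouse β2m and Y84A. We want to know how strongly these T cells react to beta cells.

A quick negative from that backbone could make me call the beta cells resistant when the construct was at fault. With mouse β2m, this chimera can leave a proven TCR completely silent, whether it carries Y84A or a disulfide trap. I will use human β2m, restore tyrosine 84, add H74L and keep cysteine out of the peptide linker. Which change matters is unknown, and support comes from one epitope in tumor cells. Before interpreting anything, I will compare my line with an irrelevant-epitope version and with pulsed cells expressing the untethered heavy chain.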